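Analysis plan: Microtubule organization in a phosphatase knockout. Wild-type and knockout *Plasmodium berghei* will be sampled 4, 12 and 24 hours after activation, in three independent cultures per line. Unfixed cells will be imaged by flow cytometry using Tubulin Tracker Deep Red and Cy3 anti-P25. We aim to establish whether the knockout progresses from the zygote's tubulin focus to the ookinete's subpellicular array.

**Rationale.** The 24-hour samples must be partially permeabilized before staining. The dye labels intact cells at 4 hours but gives little or no signal in intact ookinetes, although they contain about 60 subpellicular microtubules. Direct staining throughout could make normal assembly look like loss.

**Preparation**

1. We will make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. Harvested clumps will be dispersed through a 26-gauge needle, and an untreated aliquot reserved.
3. The 24-hour cells will receive 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, followed by a wash in that buffer. The 4-hour cells will skip this. The 12-hour cells will be run both ways, since the barrier's onset is unknown.
4. Both lines will be stained side by side with Tracker (1:2000) and anti-P25 in enriched PBS for 45 minutes at room temperature.
5. Cells will be resuspended in calcium- and magnesium-free Dulbecco's PBS, passed through 40 µm mesh and acquired.

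**Validation.** Support for this treatment is qualitative and laboratories disagree, so we will first check that treated wild-type ookinetes show peripheral staining absent from untreated ones. If few label, we will vary concentration and exposure and adopt the mildest condition that gives signal without distorting cells.

**Analysis.** Gates will use P25, then circularity and aspect ratio, without reference to tubulin. Round P25-positive cells at 24 hours may be unfertilized females or arrested zygotes. Only some ookinetes are expected to label, so we will report that fraction and compare genotypes among labeled cells. Stages will be compared by pattern, because brightness also depends on dye access.

**Interpretation.** Any apparent defect will require confirmation by fixed-cell immunofluorescence or electron microscopy. Treated cells will be described as unfixed, with no claim about viability or motility.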